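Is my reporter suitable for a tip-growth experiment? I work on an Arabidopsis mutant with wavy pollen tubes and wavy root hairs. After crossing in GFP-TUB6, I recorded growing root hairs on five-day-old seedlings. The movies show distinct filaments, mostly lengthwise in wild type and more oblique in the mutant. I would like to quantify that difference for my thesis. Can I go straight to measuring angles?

Yes, go ahead. Tubulin fusions are unreliable in Arabidopsis pollen, especially grains, where diffuse fluorescence hides the arrays and calls for a LAT52-driven MAP4 microtubule-binding domain reporter. You recorded root hairs, which are somatic, and your filaments are plainly resolved, so there is no reason to switch.

Measure angles against the local hair axis at matched distances from the tip, then compare genotypes using seedlings as replicates. Marker performance is mixed across labs, so make the routine check that labelled hairs grow like unlabelled ones.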